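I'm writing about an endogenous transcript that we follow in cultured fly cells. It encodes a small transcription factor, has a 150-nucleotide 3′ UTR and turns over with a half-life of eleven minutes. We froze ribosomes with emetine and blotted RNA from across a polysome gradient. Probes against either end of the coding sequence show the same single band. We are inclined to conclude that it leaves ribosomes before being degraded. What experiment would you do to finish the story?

Hold off on that conclusion. Your cells kept making intact transcripts, which can overwhelm ribosome-bound intermediates on a blot. I would repeat the experiment after briefly stopping synthesis.

Give actinomycin D at 5 µg/mL for eleven minutes, matching your half-life. Roughly half the full-length RNA will disappear unreplaced, leaving a population richer in partly degraded molecules. Without changing the medium, add emetine to 100 µg/mL and collect the cells ten minutes afterward. Lyse them in hypotonic buffer plus 0.2% Triton X-100, spin the cleared lysate through 15–40% sucrose, and use both probes again. Look for smaller polysomal RNAs recognized only by the 3′ probe.

The approach has been tried chiefly on one reporter, so include five-minute and no-shutoff samples, and favor the best fragment-to-intact ratio with usable signal. Verify that actinomycin D preserves the absorbance profile, and that substituting harringtonine for emetine (2 µg/mL, five minutes) shifts your message toward lighter fractions. Such fragments would support cotranslational decay, though their amount would not measure its rate.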